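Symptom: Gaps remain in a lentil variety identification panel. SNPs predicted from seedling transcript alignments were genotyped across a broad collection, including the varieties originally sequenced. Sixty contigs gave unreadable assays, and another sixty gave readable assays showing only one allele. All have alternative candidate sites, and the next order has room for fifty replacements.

Most people first revisit the contigs that gave readable assays. Choose the unreadable ones instead, placing new oligos clear of the old sites. Failure is usually local, whereas misleading reads behind one monomorphic site can also underlie its neighbours. Failed contigs should deliver about as many markers per assay as fresh contigs, and roughly half again as many as monomorphic ones. Support for this ratio is thin, and short exons or dense polymorphism could shrink it, so pilot both groups and compare polymorphic markers per assay before any larger order.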